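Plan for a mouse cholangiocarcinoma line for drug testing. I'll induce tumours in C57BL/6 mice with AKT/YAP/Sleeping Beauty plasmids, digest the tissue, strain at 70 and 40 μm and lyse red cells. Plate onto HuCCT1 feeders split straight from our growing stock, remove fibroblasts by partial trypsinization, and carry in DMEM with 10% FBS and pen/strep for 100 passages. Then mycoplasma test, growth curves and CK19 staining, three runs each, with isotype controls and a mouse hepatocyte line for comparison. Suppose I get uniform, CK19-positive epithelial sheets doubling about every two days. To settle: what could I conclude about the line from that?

The culture starts with two populations able to divide. Feeders are normally arrested by irradiation or mitomycin C, but these come straight from growing stock, and HuCCT1 is an immortal human cholangiocarcinoma line.

The competition is uneven. A feeder layer supplies roughly 100,000 to a million cells already adapted to plastic and doubling about every two days. Freshly digested mouse tumour cells usually attach inefficiently and lag for days or weeks. Even from equal numbers, with mouse cells doubling every three days, the human cells would lead about thirtyfold after a month and a thousandfold after two. A hundred passages allows roughly 200 to 300 doublings, so even a 5% growth advantage gives a thousandfold enrichment or more. Mouse cells could win if they adapted early and grew faster, but nothing in the procedure ensures that. Partial trypsinization removes loosely attached fibroblasts and retains epithelial cells of either species.

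The planned checks cannot identify the winner. HuCCT1 forms epithelial sheets, expresses CK19 and grows at about the stated rate. Many CK19 antibodies recognize both species, and neither isotype controls nor mouse hepatocytes address this.

The result would therefore show only that a CK19-positive epithelial line is growing, and it is most likely HuCCT1. Before drug testing, it needs species-specific PCR, human STR profiling against the feeder stock, and PCR for the AKT/YAP transgenes. The better plan is to derive the line without feeders, or with verifiably arrested ones, and confirm mouse origin at an early passage.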